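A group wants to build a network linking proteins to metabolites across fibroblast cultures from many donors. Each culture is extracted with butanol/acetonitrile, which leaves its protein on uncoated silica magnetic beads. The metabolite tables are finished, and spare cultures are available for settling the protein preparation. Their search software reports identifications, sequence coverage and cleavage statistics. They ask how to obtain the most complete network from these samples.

Most people would digest overnight at room temperature, confirm that missed cleavages are low, and start correlating. To see the weakness, trace where a network link comes from.

With P quantified proteins and M metabolites, there are P × M testable links. A protein counts toward P only if its peptides leave the beads. The missed-cleavage rate is calculated from recovered peptides alone, so it can stay low while P shrinks. Overnight standard trypsin can cost around a fifth of identifications here, and a similar fall in P removes that share of testable links.

The digest should therefore maximize P. Per 100 µg of protein, add 100 µL of rapid digestion buffer (5 mM TCEP, 20 mM chloroacetamide) and 10 µg of heat-stable rapid trypsin. Mix at 1,000 rpm for 40 minutes at 60 °C. Collect the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

Support across cell types is thin, so run about four matched spares per digest, checking depth and precision before correlating across donors.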